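An analysis that counts every deviation as a finding will also count its own mistakes, and abundant ordinary material supplies plenty of them.

Wildlife surveyors occasionally judge old droppings fresh, or place a distant call inside their plot. Over many visits, these slips make empty plots appear occupied, and the animal seems more widespread than it is.

Viral RNA sequenced from the blood fed to mosquitoes can carry extra G-to-U changes, probably from oxidation. They pass quality filters and inflate the apparent diversity. Sorting the changes by type shows that one class dominates. In both fields, each kind of evidence has its own error rate.

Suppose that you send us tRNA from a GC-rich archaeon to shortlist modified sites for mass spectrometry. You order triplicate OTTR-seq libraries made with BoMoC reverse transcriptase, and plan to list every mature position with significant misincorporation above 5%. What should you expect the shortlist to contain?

Your many unmodified positions are the empty plots, and background miscopying supplies the false sightings. As with the viral RNA, the errors are unevenly spread. In this protocol they fall most heavily on G and C, which often exceed 5% without apparent modification. Expect real sites mixed with spurious G and C calls that waste instrument time. Deep coverage makes these significant even against a base-specific background, and triplicates reproduce them.

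We recommend testing each site against the 75th percentile of rates for its reference base. Require an adjusted p below 0.05, plus a rate above 10% for G or C and above 5% for A or U. These are empirical starting values. Send those sites for mass spectrometry first, and keep weaker significant ones as moderate-confidence candidates.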